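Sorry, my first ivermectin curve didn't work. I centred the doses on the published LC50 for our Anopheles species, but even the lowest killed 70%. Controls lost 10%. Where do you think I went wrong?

Quite possibly nowhere. My best bet is that the published LC50 doesn't transfer to your colony and conditions, since values can differ severalfold between labs. Control mortality of 10% is acceptable, and your lowest dose still killed about 67% after Abbott's correction, so you mainly need lower doses.

These are the causes I would consider, in order:

- Your assay may be more sensitive than theirs. Strain, age and blood source all matter, and so does the scoring day, because a day 3 LC50 can be far higher than a day 7 or 10 value. If you have daily counts, rescore at their endpoint. Compare meals and sugar diets too. Plasma in place of whole blood can shift the kill either way depending on species, and multivitamin syrup given until the pre-feed fast can raise the LC50, at least in An. dirus.
- The doses may have been stronger than intended. Have someone rework the dilutions from the bottle label. A 1% injectable is 10 mg/mL, so reaching 10 ng/mL takes a millionfold dilution. Also check for confusion between ng/mL and µg/mL.
- Solvent or carryover may have added to the kill. Solvent is only a suspect if your controls lacked it. Keep DMSO equal in every cup, ideally at 0.1% or less, change tips at each dilution, and load feeders from low to high.

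For the next run, make fresh stock and do a range finder. Start at your previous lowest dose and go down in five threefold steps, adding one high dose and a solvent control. Use two cups of about 25 females per dose, aged 3 to 5 days. Keep only fully engorged ones and count deaths daily to the published endpoint.

Include the old stock at your previous lowest dose too. If it kills far more than the fresh equivalent, the original preparation was at fault. If they match and the arithmetic holds, your assay is simply more sensitive. Should mortality stay near 70% all the way down, suspect contamination and replace the diluent, tubes and membranes.

Once you have bracketed 50%, run six or seven twofold doses around it on three separate cohorts.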